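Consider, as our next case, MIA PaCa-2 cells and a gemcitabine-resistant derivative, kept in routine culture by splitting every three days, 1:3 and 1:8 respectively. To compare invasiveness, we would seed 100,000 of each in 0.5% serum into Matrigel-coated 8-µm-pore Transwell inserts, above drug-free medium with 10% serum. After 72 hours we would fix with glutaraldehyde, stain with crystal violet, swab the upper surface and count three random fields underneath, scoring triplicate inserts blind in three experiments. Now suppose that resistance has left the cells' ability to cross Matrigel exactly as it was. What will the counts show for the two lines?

Let's start with what the splitting schedule tells us. If both lines return to similar density every three days, the parental cells multiply threefold in 72 hours and the resistant cells eightfold. Those are doubling times of about 45 and 24 hours. Our assay also lasts 72 hours, and crystal violet stains a cell born under the membrane just as it stains one that crossed it.

Would the 0.5% serum hold division back? It might slow it in the upper chamber at first, but serum diffuses through the insert over three days, and any cell that reaches the underside sits in drug-free medium with 10% serum. We have nothing in place to stop those cells growing.

So let's send equal numbers across and see how large the effect is. If they arrive at 24 hours, they have two days to divide, and the resistant line gains a factor of (8/3) to the power of two-thirds, or about 1.9. If they arrive at 48 hours, the gain is about 1.4. Division above the membrane also supplies more resistant cells to cross, pushing us towards the full 8/3, or 2.7. For this effect to be negligible, nearly all crossing would have to happen in the final hours, with little growth beforehand, which is unlikely under these conditions.

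We should expect roughly twice as many resistant cells underneath, plausibly 1.5 to 2.7 times as many, even though invasive ability is identical. The counts would wrongly suggest that resistance increases invasion. To compare invasion itself, we should shorten the assay to about 24 hours and block division, for example with a mitomycin C pretreatment shown to arrest both lines without killing them, while following cell numbers in parallel wells under matching conditions.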